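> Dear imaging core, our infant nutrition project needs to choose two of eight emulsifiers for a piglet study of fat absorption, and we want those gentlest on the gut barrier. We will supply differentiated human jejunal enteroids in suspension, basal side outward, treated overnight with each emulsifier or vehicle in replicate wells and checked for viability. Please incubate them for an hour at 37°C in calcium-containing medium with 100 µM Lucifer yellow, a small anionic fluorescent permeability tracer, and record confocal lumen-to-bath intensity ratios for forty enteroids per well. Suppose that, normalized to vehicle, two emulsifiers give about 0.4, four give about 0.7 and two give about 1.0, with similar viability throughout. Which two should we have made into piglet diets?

The tempting choice is the pair at 0.4, since less dye in the lumen usually means less leak. But that would mean six of eight emulsifiers tighten a healthy epithelium and none loosens it, which is odd for surface-active compounds. What else could lower the signal?

Similar viability argues against cell death. Swelling could dilute incoming dye, but filling scales with surface over volume, so reaching 0.4 would take about two and a half times the radius, which would be conspicuous. Dye escaping from damaged lumens during washing shouldn't apply when we image in the tracer bath, and uniform quenching would cancel in the ratio.

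So consider how the dye gets in. For a lumen of radius 100 micrometres and a tight barrier with a permeability around one nanometre per second, an hour gives roughly a tenth of the bath concentration. That is a small flux, which a second route could easily exceed. Lucifer yellow is an organic anion, known to be carried by anion transporters in some cells, and jejunal cells have apical export pumps such as MRP2 and BCRP. Your basal-out enteroids, warm and bathed in 100 micromolar dye, could take it up and pump it into the lumen, while calcium keeps the junctions closed. Results differ between labs, though, on whether enteroids accumulate the dye this way. Several emulsifiers are known to inhibit efflux pumps without killing cells.

If transport supplied, say, seventy percent of the vehicle signal, inhibiting it by about 85 percent would give 0.4, and roughly halving it would give 0.7. I find graded interference with transport more plausible than widespread barrier improvement, although these ratios don't prove it. On that reading, the unchanged pair disturbs the cells least.

The remaining risk is that 1.0 conceals reduced transport plus increased leak. Before ordering diets, I would run that pair and vehicle with fluorescent 4 kDa dextran, which those pumps do not carry, using calcium chelation to show that a leak is detectable. Provided they exclude dextran as well as vehicle does, have the two emulsifiers at about 1.0 made into diets.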